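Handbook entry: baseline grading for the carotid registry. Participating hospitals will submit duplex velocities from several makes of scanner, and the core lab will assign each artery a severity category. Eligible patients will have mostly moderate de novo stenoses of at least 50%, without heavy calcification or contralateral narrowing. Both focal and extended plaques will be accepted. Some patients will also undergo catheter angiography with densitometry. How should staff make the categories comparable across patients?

Focal and extended plaques will share the same velocity categories. In such stenoses, longer lesions can read slightly faster despite their added resistance, so they may look tighter than they are. Whether length itself is responsible remains open, and results differ between labs.

1. Grade with validated velocity criteria, and record total length on every scanner. Area tracks velocity more closely than length does, and recording length costs little.

2. Confirm borderline grades with other imaging, since a small velocity shift matters most near a threshold.

3. On angiograms, measure total length L, in mm, in diastole and in the view where it is longest. This tracks velocity slightly better than only the portion narrowed by at least 50%.

4. Obtain minimal area A, in mm², by densitometry. Assuming a circle from the diameter can nearly halve it.

5. Fit peak-systolic and end-diastolic velocities, in m/s, against L/A. Starting formulas are PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63. They come from one scanner, so refit them for ours.

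6. Regress log PSV on log A and log L, allowing for hospital and scanner. This is necessary because L/A may fit well merely by containing 1/A. You may need 200–300 lesions.

7. Require a clearly positive length coefficient, better grading than velocity alone in held-out patients, and duplex lengths that agree with angiography. Improved grading is not established, and an unsupported downgrade could deny needed treatment.

8. If all checks pass, first try A = slope × L/(velocity − intercept), using local coefficients. The starting formulas invert only above 2.02 m/s for PSV or 0.63 m/s for EDV, and are unstable near those values.

9. Add a supplementary estimate only where the checks support it. Discard the formulas if the effect is absent or reversed. If it remains uncertain, store length and leave the category unchanged.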